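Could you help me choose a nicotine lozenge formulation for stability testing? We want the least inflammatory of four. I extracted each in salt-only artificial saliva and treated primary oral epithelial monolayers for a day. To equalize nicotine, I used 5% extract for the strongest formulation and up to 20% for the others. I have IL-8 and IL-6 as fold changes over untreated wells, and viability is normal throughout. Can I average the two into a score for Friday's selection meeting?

That score could favor the strongest lozenge simply because its wells received the least saliva. Across your range, the salt solution alone can increase IL-8 dose-dependently, sometimes more than tenfold, and lift IL-6 while cells remain viable. Postpone the ranking until you have separated those contributions.

First, fix an acceptable background from the scatter of your untreated wells. Run lozenge-free saliva at 1, 2.5, 5, 10 and 20%, reading both cytokines neat, 1:5 and 1:25. Take the highest percentage whose blank-to-medium ratios both qualify.

Next, retest all four formulations at that one total saliva percentage, topping up with blank. Measure nicotine in any strengthened extract, because heavier loading can reduce recovery. Rank each cytokine on extract divided by matched blank, and show the concentrations and vehicle ratios too.

If no usable percentage qualifies, extract in medium or qualify full-thickness tissue with saliva containing mucin and enzymes. Tissue IL-8 seems less affected, although IL-6 may drop.

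These magnitudes are not well established. Before committing, verify a clear positive-control response in your vehicle and a consistent ranking across donors.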